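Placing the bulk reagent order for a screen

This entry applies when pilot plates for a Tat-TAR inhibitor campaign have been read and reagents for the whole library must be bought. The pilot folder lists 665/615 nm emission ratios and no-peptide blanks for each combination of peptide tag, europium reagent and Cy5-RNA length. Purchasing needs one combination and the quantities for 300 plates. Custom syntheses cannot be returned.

1. Set aside the brightness ranking, because streptavidin on either partner, or long RNA, can contribute nonspecific signal that conceals inhibitors.
2. Retest each combination with bulgeless RNA and with arginine-substituted peptide. Specific signal falls toward the blank.
3. Add unlabeled partners in tenfold excess. Only wild type should compete, which demonstrates specific displacement.
4. Calculate quantities only for a passing combination. Expect this to be the dimmer FLAG-peptide, europium anti-FLAG and short Cy5-RNA, but verify it in our buffer, since the supporting evidence is narrow.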